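In mouse N2a neuroblastoma cells, mild methyl-β-cyclodextrin treatment can displace proteins from detergent-resistant membranes while bulk membrane cholesterol reads unchanged and the phosphatidylcholine and sphingolipid shares of total lipid fall. Cholesterol add-back still reverses the displacement. Measuring only cholesterol could therefore make you discard an effective treatment, while trusting rescue alone could make you name a cause you haven't shown.

Loss of those other lipids is a possible explanation for the displacement, but it isn't established. Cyclodextrin may instead act by removing surface cholesterol that the bulk assay misses. Results differ between labs, so check your own cells. These steps apply under either cause.

1. Compare 5 mM cyclodextrin for 30 minutes at 37°C in serum-free medium with time-matched vehicle, in at least three independent experiments. Assay membrane cholesterol, and quantify phosphatidylcholine and sphingolipids by thin-layer chromatography against standards. Express each per milligram of protein, since shares cannot show absolute losses. This shows which lipids measurably fall in bulk, but not which one moves your protein.

2. Run your cold Triton X-100 sucrose gradients even if cholesterol is unchanged. Measure the buoyant share of your target and flotillin, and blot their membrane totals to distinguish redistribution from loss.

3. Give parallel treated dishes 1 mM water-soluble cholesterol for 30 minutes at 37°C. This rescue is workable, though not shown to be better than others. Let other treated dishes recover equally long without cholesterol. Measure lipids and run gradients on both, to look for overloading or spontaneous recovery.

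4. If cholesterol's role remains unclear, lower it independently and look for the same shift. Genetically reducing synthesis is workable: in mouse brain, roughly halving cholesterol this way is accompanied by partial displacement. Measure the other lipids too, since they may also change. A shift while they hold steady supports a role for cholesterol without showing how cyclodextrin acts.

The cyclodextrin pattern is known for one cell line, treatment and detergent, and for two proteins: insulin-degrading enzyme and flotillin, which shifts only partly. A cholesterol assay alone is enough to confirm a large bulk drop, such as a halving. Treatment and add-back, with vehicle and recovery controls, are enough to call an effect cyclodextrin-sensitive and reversed by cholesterol loading.

If your protein shifts, only cholesterol falls, and add-back restores both while recovery alone does not, report cholesterol loss as a supported cause. If it shifts while other lipids fall, or while none measurably falls, call the effect cyclodextrin-sensitive and leave the cause open. If neither proteins nor lipids change, measure surface cholesterol before raising the dose.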